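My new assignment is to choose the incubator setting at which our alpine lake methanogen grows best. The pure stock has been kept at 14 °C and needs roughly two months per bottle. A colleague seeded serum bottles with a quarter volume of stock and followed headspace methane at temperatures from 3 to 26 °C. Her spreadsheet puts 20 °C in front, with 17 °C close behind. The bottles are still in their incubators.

How much growth do these curves represent? A quarter-volume inoculum gives log2(4), just two doublings. Much of the cells' machinery during that run was made at 14 °C. If warmth harms them gradually, 20 °C could lead now and fail later.

A cold-adapted ammonia oxidizer can behave that way, with rates still sinking after passage two. The evidence is narrow, and accumulating heat damage is only a proposed cause, so I need to find out whether my methanogen does likewise.

I'll keep triplicates going at 14, 17, 20 and 23 °C for a minimum of three passages, moving a quarter volume whenever they reach a fixed amount of methane. For each passage I'll record final methane and the slope of ln(methane) over the exponential stretch, checking with cell counts that gas tracks growth. Continued losses relative to 14 °C disqualify a setting, and ambiguous trends earn another transfer. I'll choose the fastest setting that stays level, which could still be 20 °C. Completing the curve down to 3 °C gets a year on my calendar.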